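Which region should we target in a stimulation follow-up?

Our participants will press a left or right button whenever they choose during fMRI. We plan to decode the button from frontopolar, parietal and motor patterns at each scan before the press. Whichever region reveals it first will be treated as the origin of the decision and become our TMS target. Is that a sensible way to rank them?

That ranking could simply favor the slowest signal. In a random walk that cannot forecast its choice, aligning to the action produces early decoding, and the longer the walk remembers its position, the earlier the rise starts. The size of this effect in brain data is still undetermined.

First test each region for prediction. Take windows at regular scan intervals, include only scans already acquired, and decode the next button in held-out runs. Never select or group them by time to press. Compare performance with a no-signal baseline and your aligned curve.

Before interpreting any ordering, also compare relaxation times, meaning how quickly each region forgets its state. Estimate these from transitions between clustered activity patterns, which requires sampling faster than the patterns relax.

Will the forward test definitely find a predictive region? No. Its ability to detect true prediction in recordings is unproven, and the need for long recordings probably puts fMRI at a disadvantage against EEG.

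Shortlist regions that beat the baseline. If only aligned decoding works, report classification and choose your target on other grounds.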